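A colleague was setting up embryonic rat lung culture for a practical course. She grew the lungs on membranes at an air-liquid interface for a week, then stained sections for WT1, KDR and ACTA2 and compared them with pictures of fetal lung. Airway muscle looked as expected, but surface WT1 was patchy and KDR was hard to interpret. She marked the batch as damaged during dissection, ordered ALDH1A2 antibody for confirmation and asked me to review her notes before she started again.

These stains do not justify discarding the batch. Her comparison assumes that a healthy explant keeps the staining of a lung fixed straight from the embryo. In E12.5 mouse lungs grown this way for about a week, WT1, ALDH1A2 and KDR can all break that assumption in ordinary controls. ACTA2, TAGLN, EMCN and POSTN stay much closer to their usual patterns. A poor ALDH1A2 result would therefore confirm nothing about her dissection, and even the surface exposed to air need not show a scorable layer.

The mouse evidence is narrow and qualitative, and it may not transfer to rat or to another medium. I recommended that she find out as follows.

First, she should collect carefully handled, untreated explants from separate preparations at the age the class will use. She should process and stain them together with uncultured fetal rat lung, at a stage comparable to mouse E14.5. Proper staining in the fetal tissue alone would implicate culture. Poor staining in both would put the antibodies or protocol in question.

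Next, she should broaden the panel. EMCN is the first choice for vessels, given an antibody that recognises rat, and may reveal endothelium that KDR misses. TAGLN can support ACTA2, and POSTN can show fibroblast matrix. Only stains that mark the correct structures from one control preparation to the next should stay.

Her marking sheet should then explain that missing, interrupted or displaced mesothelial signal cannot alone establish rough handling or cell loss. Until a marker is validated, students should write "not assessable" for that layer and leave coverage uncalculated. Another instructor should apply the sheet to controls without knowing what they are, and any item that fails them should be rewritten or removed.

Finally, to teach mesothelium itself, she should use uncultured lungs. Showing it in explants could require a time course starting at dissection or a separately validated lineage label.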